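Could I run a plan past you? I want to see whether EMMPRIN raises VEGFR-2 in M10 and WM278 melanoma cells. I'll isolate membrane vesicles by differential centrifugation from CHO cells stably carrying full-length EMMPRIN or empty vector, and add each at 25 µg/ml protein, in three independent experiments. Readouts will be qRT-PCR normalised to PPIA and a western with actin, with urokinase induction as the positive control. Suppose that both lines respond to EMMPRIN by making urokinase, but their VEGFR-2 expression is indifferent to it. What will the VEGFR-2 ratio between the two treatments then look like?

Your vesicles bring along hamster proteins, lipids, RNA and probably some serum material, any of which might nudge VEGFR-2. However, the empty-vector vesicles come from the same cell background, go through the same spins and are added at the same protein dose, so those effects should cancel. To shift the ratio, EMMPRIN expression would have to change the cargo enough to create a separate VEGFR-2 stimulus. That is possible, but nothing here makes it likely, and EMMPRIN itself should displace only a small share of the 25 µg/ml.

I also considered whether the vesicles could affect your normalisers. PPIA encodes cyclophilin A, an EMMPRIN ligand, but that binding doesn't imply a change in its transcript. Hamster actin or RNA clinging to washed cells should be minor beside the cells' own, and similar in both arms.

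You should therefore see an EMMPRIN-to-control VEGFR-2 ratio close to 1 in both M10 and WM278, by qRT-PCR and western, provided basal expression is measurable. Urokinase should rise, showing that the vesicles were active. Both treatments could differ from untreated cells without altering that ratio.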